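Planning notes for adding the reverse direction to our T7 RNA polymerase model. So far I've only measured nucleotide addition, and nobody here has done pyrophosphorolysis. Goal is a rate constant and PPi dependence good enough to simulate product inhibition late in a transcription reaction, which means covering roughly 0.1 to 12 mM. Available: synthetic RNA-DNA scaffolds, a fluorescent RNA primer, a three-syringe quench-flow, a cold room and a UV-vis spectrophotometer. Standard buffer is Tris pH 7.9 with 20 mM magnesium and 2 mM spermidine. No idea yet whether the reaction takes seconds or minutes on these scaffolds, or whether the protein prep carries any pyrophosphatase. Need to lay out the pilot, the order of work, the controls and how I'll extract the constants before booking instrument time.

I'll pilot by hand before booking. The main constraint is that magnesium pyrophosphate precipitates above roughly 5 mM PPi. That takes around 30 seconds, so 12 mM is reachable if the reaction is faster and they meet only at the start.

1. Time precipitation first, since our buffer may differ. I'll follow enzyme-free mixtures at 400 nm from the first seconds to an hour at reaction temperature, including spermidine, to find the usable concentrations and times.

2. Assemble 100 nM scaffold with 300 nM polymerase and confirm extension with the next NTP.

3. Test for pyrophosphatase by incubating the prep with 0.1 mM PPi and assaying phosphate with malachite green. If positive, I'll repurify.

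4. Pilot 0.1, 1 and 3 mM PPi from 10 seconds to an hour, quenching in formamide with 50 mM final EDTA for denaturing gels. Controls omit PPi or enzyme, or use pyrophosphatase-treated PPi.

5. Run eight concentrations in triplicate, booking the quench-flow only for half-lives under about 20 seconds. PPi gets its own syringe, magnesium stays with the complex, and EDTA goes in the third. I'll include high concentrations wherever several half-lives fit before clouding. If the reaction takes minutes, I'll stay in the soluble range.

6. Fit primer loss to exponentials, then rates to a hyperbola against calculated MgPPi for apparent constants, reporting only the slope if it doesn't saturate.

I'll also measure nucleotide addition with PPi present, since inhibition can occur without much reversal. The simulation needs magnesium binding and precipitation, because late in transcription, magnesium loss may matter more than dissolved PPi.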